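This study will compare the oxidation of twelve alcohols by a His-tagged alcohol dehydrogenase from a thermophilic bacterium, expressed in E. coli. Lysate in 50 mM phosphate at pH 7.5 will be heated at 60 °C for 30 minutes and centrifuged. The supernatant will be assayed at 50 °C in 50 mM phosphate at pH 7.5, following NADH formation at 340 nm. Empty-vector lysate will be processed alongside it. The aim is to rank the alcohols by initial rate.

Heat enrichment will be used as proposed. It becomes a concern when protein heated near neutrality is later moved into acid, where it may largely precipitate and make accepted substrates appear inactive. Evidence for that failure is limited to one enzyme, and the remedy is unheated affinity purification. Here, preparation and assay share the same buffer at pH 7.5, so there is no acid shift and no reason to add a resin step.

As a routine pilot, one aliquot will be held at the assay concentration, pH and temperature for the length of a run. After centrifugation, supernatant and pellet will be compared by SDS-PAGE, and turnover of a known substrate will be confirmed.

Each alcohol will then be assayed in triplicate at the same concentration, using one enzyme batch. Initial slopes will be taken from the linear portion of each trace, corrected for the matching empty-vector slope, and converted to rates using 6.22 per mM per cm for NADH. Alcohols will be ranked by mean rate, with standard deviations reported. Those indistinguishable from background will be recorded as showing no detectable activity under these conditions.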